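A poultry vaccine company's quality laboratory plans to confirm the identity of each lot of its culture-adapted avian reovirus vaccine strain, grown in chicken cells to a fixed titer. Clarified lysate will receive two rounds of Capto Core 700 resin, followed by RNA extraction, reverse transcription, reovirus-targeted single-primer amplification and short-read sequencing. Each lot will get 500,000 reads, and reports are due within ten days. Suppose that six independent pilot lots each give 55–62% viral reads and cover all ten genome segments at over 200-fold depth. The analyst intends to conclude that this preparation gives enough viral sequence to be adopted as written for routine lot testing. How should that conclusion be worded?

Your conclusion rests mostly on the pilot lots being representative of routine ones. The strongest case against that is that viral read fraction depends on the ratio of virus to host nucleic acid, so a preparation that works on abundant virus can fail on a weak or poorly growing isolate. Here, though, every lot is the same culture-adapted strain, grown in chicken cells to a fixed titer. Infectious titer does not fix RNA content exactly, but six independent lots falling within seven percentage points suggest that the remaining variation is small.

A good overall percentage could also conceal a missing segment, since amplification is rarely even. You have measured that directly, and all ten segments exceed 200-fold depth in every lot. The arithmetic agrees. At 55% of 500,000 reads, you have 275,000 viral reads for a genome of about 23.5 kilobases, which averages over 1,000-fold even with 100-base reads. Yield could fall severalfold and still support a consensus sequence.

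Losses on the resin, or residual chicken RNA, would already be reflected in those results, so neither gives a reason to alter the purification. Carryover of amplified material could imitate a good lot, but it is a poor explanation for such consistent, whole-genome recovery from six lysates known to be rich in virus. Targeted amplification would be a limitation if you were claiming freedom from other agents, but your claim concerns enough sequence for identity. The workflow also takes only a few days, comfortably within ten.

I would adopt it as written, with high confidence, and say: "In six independent lots of this vaccine strain at the specified titer, the preparation gave 55–62% viral reads and covered all ten genome segments at over 200-fold depth. At 500,000 reads per lot, it provides sufficient viral sequence for routine lot identity testing and is suitable for adoption as written."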